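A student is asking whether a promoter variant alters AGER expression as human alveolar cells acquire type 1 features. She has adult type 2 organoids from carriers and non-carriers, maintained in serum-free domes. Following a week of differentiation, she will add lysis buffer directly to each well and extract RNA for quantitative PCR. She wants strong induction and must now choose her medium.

**What would most people try first?** They would withdraw Wnt activators and growth factors and add a LATS inhibitor, which strongly induces type 1 markers.

**When does that cause trouble?** It matters when live single cells are needed, because adult organoids can become vacuolated and resist gentle dissociation. The inhibitor then belongs in complete expansion medium.

**Should she change the recipe?** No. She lyses organoids in the well, so nothing must survive digestion. She should use the usual withdrawal medium for both genotypes and compare AGER expression as planned.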